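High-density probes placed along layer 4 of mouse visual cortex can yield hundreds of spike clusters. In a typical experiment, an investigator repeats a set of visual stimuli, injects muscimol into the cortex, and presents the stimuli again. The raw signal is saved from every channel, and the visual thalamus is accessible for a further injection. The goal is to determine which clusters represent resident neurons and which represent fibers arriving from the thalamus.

Question 1. A unit loses three quarters of its firing. Must it be cortical?

No. Thalamocortical axons can themselves lose about 80% of their firing after cortical muscimol, for reasons that remain unsettled. Well-silenced local neurons lose almost everything. The informative sign is therefore activity that remains while neighboring cells are nearly silent. Searching for unaffected units would miss real axons.

Question 2. How should the clusters be classified?

Begin by keeping clusters that might otherwise be discarded solely for being small, broad, multipeaked or automatically marked multiunit.

Next, average the raw spike band on all channels, using up to 50,000 spikes per cluster. Correct the channel sampling offsets and view several milliseconds on a scale clipped near 5 µV. Look for a short spike followed by a second peak that lasts over 1 ms and covers more than 10 Neuropixels 1.0 channels. A narrow spike alone is insufficient.

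Exclude units whose waveforms changed and regions where cortex stayed active. Record each remaining rate and calculate retained fraction = rate after / rate before. Axons keep roughly a fifth and local cells a few percent, but the spread is wide, so compare neighbors within a session.

Call units with both the waveform and residual activity putative axons. Where feasible, confirm them by injecting 100 nL of 100 µM tetrodotoxin into the relevant thalamic nucleus, which should abolish their remaining spikes. Leave contradictory cases unlabeled.

Question 3. How far can the labels be trusted?

Muscimol alone is inconclusive, because partly silenced local cells also fire, no single-unit threshold is validated, and the behavior of fast-spiking interneurons is uncertain. Concentration near layer 4 and a lower Fano factor (spike-count variance divided by mean) than cortical cells lend support. Results are inconsistent among laboratories and may depend on dose, area, trajectory or brain state. Check your own conditions by measuring the retained fraction of axons confirmed through thalamic silencing.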